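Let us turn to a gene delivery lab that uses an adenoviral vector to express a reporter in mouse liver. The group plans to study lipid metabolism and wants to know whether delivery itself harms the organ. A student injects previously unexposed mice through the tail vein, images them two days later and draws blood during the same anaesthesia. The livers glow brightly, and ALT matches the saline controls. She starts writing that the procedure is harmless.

A serum enzyme value reflects only recent damage, and adenovirus can do damage on two schedules. Capsids can kill the liver's Kupffer cells soon after arrival, with enzymes elevated at around 12 hours. Viral gene expression is associated with later injury, sometimes serious, at two to three days. Our student has examined only the second possibility. Moving her bleed earlier would just swap one blind spot for another.

What should she do? She should sample vector and saline groups at 12 hours and again at 48–72 hours, scheduling imaging separately. She should add AST and LDH to ALT, remembering that LDH has many sources. Then she should compare each result with saline from the same hour, check weights and behaviour, and ideally count Kupffer cells by flow cytometry in extra mice at 12 hours.

Bear in mind that these times come from limited evidence on oncolytic adenoviruses, and laboratories disagree about the late phase. Her vector may behave differently. A pilot at 6, 12, 24, 48 and 72 hours would tell her.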